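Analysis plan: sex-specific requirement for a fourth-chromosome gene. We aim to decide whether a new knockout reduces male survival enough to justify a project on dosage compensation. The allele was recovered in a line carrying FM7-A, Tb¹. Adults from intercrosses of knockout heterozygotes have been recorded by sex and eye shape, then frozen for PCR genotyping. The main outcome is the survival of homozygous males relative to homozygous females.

The existing counts will not be tested against 1:2:1. FM7-A is an X;4 translocation, and its males depend on an unmarked fourth, Ts(4), bearing the X tip and rDNA. Knockout homozygotes lack Ts(4), so even a harmless allele would appear lethal in Bar males. Female ratios may also shift, and non-Bar flies can carry Ts(4) unseen.

1. We will annotate the original crosses with both translocation pieces and report their counts descriptively.

2. We will remove FM7-A and place the knockout over a dominantly marked fourth from an unrelated stock. Accounting for both fourths is necessary because discarding Bar flies does not remove Ts(4).

3. We will intercross these flies in replicate vials and genotype each sex separately, alongside matched crosses using an unedited fourth.

4. Within each sex, we will divide the homozygote-to-heterozygote ratio by its control value. We will then compare males with females, estimating confidence intervals across vials.

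The dosage compensation project will proceed only if a male-specific deficit appears in these rebuilt crosses.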